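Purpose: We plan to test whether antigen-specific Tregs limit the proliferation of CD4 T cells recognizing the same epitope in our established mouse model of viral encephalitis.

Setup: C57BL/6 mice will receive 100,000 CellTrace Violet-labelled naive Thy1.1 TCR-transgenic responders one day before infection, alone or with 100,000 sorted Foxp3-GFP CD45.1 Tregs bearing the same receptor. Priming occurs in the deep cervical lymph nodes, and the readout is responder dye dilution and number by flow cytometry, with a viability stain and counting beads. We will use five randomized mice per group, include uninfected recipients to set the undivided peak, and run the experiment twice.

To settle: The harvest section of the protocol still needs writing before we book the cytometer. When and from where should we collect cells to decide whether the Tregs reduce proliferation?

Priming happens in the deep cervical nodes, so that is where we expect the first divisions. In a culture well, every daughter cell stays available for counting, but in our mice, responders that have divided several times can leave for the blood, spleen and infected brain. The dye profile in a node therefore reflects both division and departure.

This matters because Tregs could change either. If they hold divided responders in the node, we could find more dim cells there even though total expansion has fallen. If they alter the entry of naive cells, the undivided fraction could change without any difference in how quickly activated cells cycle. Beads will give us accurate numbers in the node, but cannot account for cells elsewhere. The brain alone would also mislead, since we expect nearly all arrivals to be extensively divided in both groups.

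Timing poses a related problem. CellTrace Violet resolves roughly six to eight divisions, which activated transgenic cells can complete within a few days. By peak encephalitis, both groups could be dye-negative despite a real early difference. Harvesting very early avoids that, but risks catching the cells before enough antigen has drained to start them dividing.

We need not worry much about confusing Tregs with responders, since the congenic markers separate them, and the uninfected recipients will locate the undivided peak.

The remaining question is whether the two groups will be at the same stage on any day we choose. If Tregs change when responders leave, control nodes could be emptying while the others are still filling. Summing tissues helps, but misses cells in blood and unsampled organs, so even a broad harvest on one day risks giving an answer that would reverse the next.

We should collect on days 3, 4 and 5 after infection, allotting five mice per group to each day. That should span early division and departure while some dye peaks remain readable. Each mouse will provide deep cervical nodes, spleen and perfused brain, analysed separately for live responder number and dye profile and then interpreted together.

An excess of divided cells in the nodes alongside a deficit in spleen and brain would suggest retention. Dilution that falls behind the controls over successive days, with a lower combined count and similar viability, would support reduced proliferation. The time course lets us see both if Tregs do both.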